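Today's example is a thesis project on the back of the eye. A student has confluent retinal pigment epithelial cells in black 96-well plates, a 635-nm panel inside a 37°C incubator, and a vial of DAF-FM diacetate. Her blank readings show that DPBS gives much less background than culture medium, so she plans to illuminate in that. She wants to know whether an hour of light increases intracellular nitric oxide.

She should put 8 mM sodium pyruvate in that DPBS. With it, she can anticipate a signal some 15% above sham. In salts alone, she is likely to lose about two thirds of her baseline and conclude that light does nothing. Were she to reach for succinate, she might see a drop of around 20% and write the opposite thesis.

Why should fuel matter so much? Pyruvate supplies NADH to complex I, while succinate feeds complex II. That explanation remains unproven, however, because pyruvate also removes peroxide and succinate enters intact cells poorly.

The figures themselves come from only one line, probe and wavelength, so she should test them. She assigns columns to pyruvate, no substrate and any other fuel of interest, adds 5 µM dye, and puts foil over half of each group. She illuminates for 60 minutes at 0.8 mW/cm², then reports raw fluorescence and 100 × (exposed − sham)/sham for each group at each reading. Whatever conclusion she writes, the substrate belongs in the same sentence.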